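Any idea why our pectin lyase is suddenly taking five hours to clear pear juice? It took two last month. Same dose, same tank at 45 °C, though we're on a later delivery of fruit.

My best bet is riper fruit. Ripening pears release more soluble pectin, and their methylesterase removes the ester groups that pectin lyase needs, leaving it more work on a poorer substrate.

Check the juice pH against last month's, then run 100 mL jars at 45 °C alongside a normal-dose control. Every 30 minutes, mix one part filtered juice with two parts acidified alcohol, where gel or flakes mean pectin remains.

- Double the dose in one jar. If that roughly restores your time, use more enzyme for this delivery.
- Add a pectinase blend containing polygalacturonase and methylesterase at its label rate. If it clearly beats the double dose, low esterification is likely, and I'd switch for late fruit.
- Try unopened lyase at the normal dose. If that works, your current stock has faded, so replace it and keep it refrigerated.
- If the pH has risen, bring one jar back with malic acid, and adjust the tank if that helps.

If the pectin is gone but the haze stays, test with iodine. Starch would point to underripe fruit and call for heating and amylase. Otherwise, try gelatin and bentonite fining.

To keep production moving meanwhile, raise the dose rather than the holding time, since five hours at 45 °C encourages browning and spoilage.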